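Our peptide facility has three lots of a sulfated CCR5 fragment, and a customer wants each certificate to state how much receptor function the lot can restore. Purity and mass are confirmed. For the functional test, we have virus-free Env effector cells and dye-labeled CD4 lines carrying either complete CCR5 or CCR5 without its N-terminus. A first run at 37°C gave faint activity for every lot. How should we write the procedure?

Build it around a preincubation in which peptide is present but fusion cannot occur. Binding of your product is fast, whereas the receptor engagement it permits seems to need hours. At 37°C, Env probably decays first, making good material look weak.

Specify that each lot goes in at 200 μM when the cells are combined. Operators must not postpone this, because time without peptide does not advance the slow step. Follow with two hours at the highest nonfusing temperature and two hours at 37°C in the same medium. Determine that temperature separately for each line, with peptide present for the deletion line. It should be near 27°C there and near 18°C for the reference. Using 18°C for both would shortchange your product.

Score F as fused cells over the sum of fused cells and unfused targets contacting effectors. Certify 100 × [F(deletion with lot) − F(deletion alone)] / F(complete), stating the schedule and receptor densities.

Support for this timing is narrow, so validate it against late addition and immediate warming, check that longer holds add nothing, and confirm that saturating gp41 inhibitor added before warming abolishes dye mixing.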